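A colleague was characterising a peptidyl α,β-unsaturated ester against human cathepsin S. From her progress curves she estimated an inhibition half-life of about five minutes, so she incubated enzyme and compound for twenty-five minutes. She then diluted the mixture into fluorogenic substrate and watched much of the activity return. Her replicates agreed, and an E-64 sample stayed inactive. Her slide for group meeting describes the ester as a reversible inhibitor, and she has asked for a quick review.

The twenty-five minutes came from a progress curve, and the warhead is only mildly electrophilic. In the working model E + I ⇌ EI ⇌ EI* → E–I, activity disappears once the dissociable complexes form. Conversion to permanent E–I may take hours longer. Her half-life need not describe that last step, and fast-reacting E-64 cannot show that she waited long enough for the ester. For now, the slide should say "mechanism undetermined".

She should repeat the experiment with preincubations of 1 and 12 hours, using, for example, 100 nM enzyme and 500 nM ester. Each duration needs E-64, a known reversible inhibitor and a vehicle sample of the same age. A cathepsin can lose a sizeable share of its activity overnight, so comparison with fresh enzyme would overstate inactivation. She should also confirm that the ester and enough active enzyme survive the wait.

Next, she should dilute each mixture 100-fold into substrate at roughly five times Km. Curved product traces are fitted to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, with initial rate vᵢ, final rate vₛ and recovery rate constant k. Recovery, R, is vₛ divided by the rate of the equally aged vehicle sample.

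Her original label holds for the period tested if R remains substantial and unchanged. A fall towards zero would provisionally indicate slow irreversible inactivation, while negligible R at both times would indicate irreversibility on that timescale. A partial fall calls for more time points, chosen from the slope of ln R against preincubation time under a first-order assumption.

Low overnight recovery would still need checking, because a tight reversible inhibitor can produce it too. She should inspect the traces for upward bending, remove free ester and look by native mass spectrometry for an adduct that persists at high collision energy. The revised slide should state both preincubation times.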